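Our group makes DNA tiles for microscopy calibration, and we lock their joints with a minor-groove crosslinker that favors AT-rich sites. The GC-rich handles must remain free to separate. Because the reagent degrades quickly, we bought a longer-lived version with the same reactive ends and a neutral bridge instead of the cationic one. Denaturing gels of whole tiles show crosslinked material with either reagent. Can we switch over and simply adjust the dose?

First find out whether the new reagent is locking joints or handles. Either could produce slow bands from whole tiles. If the old bridge both attracted the reagent to AT-rich grooves and clashed with guanine, its replacement could make the handles the preferred target. A higher dose would then damage more handles.

Prepare short duplexes representing joints and handles, each with one candidate site. Add joint variants with single and double GC changes at central, reacting and flanking positions. Treat them with each reagent in the same buffer, keeping its most reactive duplex below saturation. On denaturing gels, express the crosslinked band as a fraction of both bands combined, and order the duplexes for each reagent.

Map the attachment sites, using heat and piperidine if the adducts are labile purine lesions, and check the intact product masses. Switch only if order and attachment sites match and the handles remain spared.

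Reversal has little precedent and is unproven for your reagent. It is much less likely if the bridge never touches DNA.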